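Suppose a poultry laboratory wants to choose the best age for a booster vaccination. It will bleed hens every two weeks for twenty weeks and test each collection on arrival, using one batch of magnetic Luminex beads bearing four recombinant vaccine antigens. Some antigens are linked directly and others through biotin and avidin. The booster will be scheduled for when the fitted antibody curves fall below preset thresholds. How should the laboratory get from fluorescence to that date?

Within the linear range, the background-subtracted signal for antigen j is approximately

S_j(t) = P(t) × B_j(t) × A_j(t),

where P is a plate-wide factor, B is the binding activity of the beads and A is the antibody level. Taking logarithms makes the three time trends add, so any trend in B enters the estimated waning rate and moves the booster date.

Plate normalisation removes P because all antigens share it. It cannot remove B. Over weeks at 4°C, B holds for robust proteins but rises or falls for others, particularly those captured on avidin. The laboratory therefore needs to hold B steady. Freezing slows protein change, and giving every portion exactly one thaw makes any freezing effect common to all dates. The procedure follows from this.

1. Transfer each coupled, loaded and blocked region into PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. It needs no glycerol.
2. Count and split it into single-run tubes, with spares. To read at least 30 beads per well, supply 500, which with 25% excess makes 60,000 per 96-well plate.
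3. Put the tubes at −80°C at once, in darkness, leaving one per region at 4°C.
4. A day later, run thawed and unfrozen beads against triplicate serial dilutions of serum recognising every antigen. Require matching curves, with 100 × standard deviation / mean between conditions generally below 10%. Switch failing antigens to smaller, fresh couplings.
5. At every bleed, including the first, thaw, resuspend and combine one tube per region. Refreeze nothing.
6. Plot freshly thawed control serum from each plate, by antigen and within the linear range. Its A is fixed, so investigate movement either way. Test replacement beads alongside current ones.

Twenty weeks fits the six-month frozen working limit, but that figure comes from a single laboratory's practice, making step 6 essential. With steady controls, fit ln S = a − kt to the declining phase. The threshold T is reached at t = (a − ln T)/k.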